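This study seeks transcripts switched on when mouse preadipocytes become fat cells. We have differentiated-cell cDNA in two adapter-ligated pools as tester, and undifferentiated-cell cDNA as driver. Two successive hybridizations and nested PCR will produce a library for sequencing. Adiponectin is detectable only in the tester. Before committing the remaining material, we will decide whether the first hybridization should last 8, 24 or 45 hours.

**Design.** Each duration will be crossed with second-step polyethylene glycol (PEG) at 5% or 15%. Varying time alone could wrongly condemn long incubations. They improve subtraction but deplete the single strands that must later form hybrids bearing both adapters. Past roughly 18 hours, unchanged buffer may yield no library, whereas added PEG concentrates the survivors and restarts annealing.

**Procedure.** Each 5 µl first reaction will contain 10 ng tester, 600 ng driver and 5% PEG, and will be denatured and held at 68 °C. Paired reactions will be pooled without remelting. The 15% arms will receive 2.5 µl of 55% PEG. All will hybridize for another 24 hours before dilution, end filling and PCR.

**Decision rule.** Conditions without product will count as failures, with no reliance on extra cycles. For the others, qPCR will compare library with starting cDNA. Adiponectin should rise, while abundant and rare shared transcripts settle at similarly low, detectable levels. We will adopt the best-enriched condition that amplifies reliably.

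**Limits.** We expect 45 hours with 15% PEG to win, but the timing guidance rests on narrow evidence. Modestly induced genes will probably gain less.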